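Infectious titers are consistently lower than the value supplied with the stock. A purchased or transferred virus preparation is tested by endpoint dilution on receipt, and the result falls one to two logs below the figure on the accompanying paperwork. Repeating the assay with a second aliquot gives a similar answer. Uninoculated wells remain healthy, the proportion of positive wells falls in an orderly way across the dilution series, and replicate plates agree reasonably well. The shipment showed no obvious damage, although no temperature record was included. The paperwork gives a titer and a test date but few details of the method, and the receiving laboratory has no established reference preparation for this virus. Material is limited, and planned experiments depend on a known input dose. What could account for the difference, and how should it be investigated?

The likeliest explanation is a difference in method. Healthy controls and orderly, reproducible endpoints show that the assay is precise, but it could still be less sensitive than the supplier's. Cell line, passage, medium, required additives, incubation time and readout can together account for two logs.

Before using more material, ask the supplier for the protocol, units and storage history, and whether the titer was measured before freezing. Egg infectious doses and genome copies are not interchangeable with TCID50, and reporting per 0.1 mL instead of per mL accounts for a full log. Check your own volume correction too.

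Next, titrate one aliquot under both sets of conditions, ideally including the supplier's cells, and test yours for mycoplasma. About 20 to 50 µL is usually enough. Read the plates again a few days later, or immunostain to catch missed infection. If the titer recovers, the method explains the gap.

If it stays low, suspect loss during shipping or storage, which would affect both aliquots equally. Request a replacement with a temperature logger, or have the supplier retest a retained vial.

For the experiments, base doses on your own titer in the cells you will use. If permitted, grow a low-passage working stock, titrate it three times, and reserve single-use aliquots at -80°C as your reference.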